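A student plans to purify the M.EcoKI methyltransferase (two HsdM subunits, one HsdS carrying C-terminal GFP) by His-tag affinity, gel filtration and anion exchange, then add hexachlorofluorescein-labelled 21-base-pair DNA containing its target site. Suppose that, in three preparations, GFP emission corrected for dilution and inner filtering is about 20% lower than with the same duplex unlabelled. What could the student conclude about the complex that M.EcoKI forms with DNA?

The obvious reading is that the enzyme binds the duplex and brings hexachlorofluorescein (HEX) close enough to accept energy from GFP by Förster resonance energy transfer, with an apparent efficiency of about 20%.

That reading would fail if DNA binding itself dimmed GFP, for example through a conformational change around the C terminus of HsdS. However, the reference sample contains the same duplex without dye, so any such change occurs in both samples and cancels. Dilution and light absorption by HEX have been corrected for, and unbound DNA at micromolar concentrations or below is on average far too distant to quench appreciably. Agreement across three preparations also argues against a quirk of one batch.

The energy transfer reading therefore holds. Assuming full occupancy, randomly oriented fluorophores and a Förster radius of roughly 6 nm, 20% transfer gives a rough separation of 7 to 8 nm. The student can conclude that GFP-tagged M.EcoKI binds the duplex, holding the GFP on HsdS within several nanometres of the DNA label.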